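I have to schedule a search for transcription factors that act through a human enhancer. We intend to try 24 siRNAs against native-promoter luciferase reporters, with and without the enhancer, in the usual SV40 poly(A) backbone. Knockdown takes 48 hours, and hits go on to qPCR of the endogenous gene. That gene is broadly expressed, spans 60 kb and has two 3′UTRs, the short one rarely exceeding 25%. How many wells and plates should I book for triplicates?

The arithmetic gives 144 wells before controls, provided those reporters respond to everything I am looking for. Yet they have one step held at maximum by a part the gene doesn't own. If a step no longer needs assistance, removing its assistants costs nothing, and a loss-of-function screen passes over them.

The gene's proximal poly(A) site is probably weak and might depend on the enhancer, while SV40 manages unaided. Any factor that acts by promoting cleavage would land on my list of negatives and never reach validation.

Because an enhancer can increase finished mRNA through cleavage alone, the schedule has to cover both kinds of ending. Cloning comes first: the same two reporters, with SV40 removed and about 100 bp around the proximal site inserted. Four constructs, 24 siRNAs and three replicates make 288 wells. Four 96-well plates will hold that, each with six siRNAs and room for non-targeting controls.

For every knockdown I'll calculate the enhancer's fold effect with SV40, its fold effect with the proximal site, and the second divided by the first, giving transcription, net output and processing. I'll also double the qPCR booking, so that every hit gets a long-isoform assay beside the one for total mRNA.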